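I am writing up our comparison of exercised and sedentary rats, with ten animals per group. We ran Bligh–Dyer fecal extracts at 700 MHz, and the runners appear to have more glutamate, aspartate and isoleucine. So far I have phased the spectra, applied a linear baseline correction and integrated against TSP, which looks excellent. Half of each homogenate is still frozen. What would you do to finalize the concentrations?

Integrating against TSP after linear correction is customary, but it assumes that everything within a window is metabolite. Your extracts may contain curved background across 1–5 ppm that leaves TSP looking excellent. More background in the runners could explain all three increases.

I would compare the gaps between peaks on a common vertical scale. If they are raised or inconsistent, make fecal water from the frozen halves. Give 3 kDa filters ten rinses, load them, and spin for half an hour at 4 °C and 14,000 × g.

Preferably, rerun every rat this way. If you can only manage a few per group, use those to calibrate a correction of the extract spectra. Take a running minimum extending 175 Hz each way, subtract it, and remove the remaining offset using the mean of the peak-free first sixteenth. Repeat with other widths, keeping the closest baseline match for both groups. Discard the water neighborhood and recalculate.

Report increases that withstand neighboring widths and recur after filtration. Do not pool preparations, because extraction loses metabolites. Absolute values still need standard addition, as this correction is only lightly validated.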